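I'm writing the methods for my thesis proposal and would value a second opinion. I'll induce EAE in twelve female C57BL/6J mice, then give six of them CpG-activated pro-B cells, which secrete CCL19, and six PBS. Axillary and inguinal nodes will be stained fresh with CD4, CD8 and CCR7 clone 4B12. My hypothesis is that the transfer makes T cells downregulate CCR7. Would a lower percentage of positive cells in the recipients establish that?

Most people would compare a single stain between the groups and call a drop downregulation, but in your system the drop comes largely from receptor the antibody can't reach. CCL19 occupies CCR7 and masks it from 4B12, so both CD4+ and CD8+ cells look dimmer in recipients. A quick acid wash releases the ligand and removes most of that difference. Not every lab sees the same thing, so run the comparison on your own cells as follows.

1. Make two aliquots from every mouse, including the PBS animals. This pairing matters more than anything else in the plan.
2. Prepare 0.2 M acetic acid with NaCl. Look up the salt in an established stripping protocol, because this method states 0.5 mM and the usual figure is 0.5 M.
3. Expose one aliquot to the acid. The conditions haven't been tuned, so begin with 15–60 seconds on ice, and then move the cells promptly into neutral buffer.
4. Put its partner through the same motions in neutral buffer. CCL19 also drives internalization, and receptor recycling at the bench could account for some recovery.
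5. Block Fc receptors for 10 minutes at room temperature, and then add your three antibodies, with isotype controls alongside.
6. Plot percent CCR7-positive for both groups under both treatments, separately for CD4+ and CD8+ cells. Cut the acid time if the PBS group loses staining.

Keep the data from the aliquots that had no acid. They distinguish animals with and without the added CCL19 source, although they don't measure receptor abundance.

Write into the proposal that downregulation requires a deficit that survives stripping. I expect your recipients to rise close to the PBS mice after acid and stay dim after the mock wash. If they do, present both sets of values and conclude that the transfer masks CCR7.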